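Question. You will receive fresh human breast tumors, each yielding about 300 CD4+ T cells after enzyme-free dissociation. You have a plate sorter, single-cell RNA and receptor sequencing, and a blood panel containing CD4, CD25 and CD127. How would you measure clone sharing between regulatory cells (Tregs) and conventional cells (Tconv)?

Model answer. Loss of surface antigens to digestion is no concern, because no enzymes are used. What matters is that the panel's labels were earned in a different tissue, and markers often cover additional cell types in places nobody surveyed. A supposedly brain-specific fly driver, for instance, also labels nerve cord neurons, which probably cause a sleep change credited to the brain. Here, calling every CD127+ cell conventional could exaggerate sharing between lineages.

Limited evidence shows that CD25+CD127+ cells in breast tumors can resemble activated Tregs, and carry many of the shared clones. I would index-sort all CD4+ cells, recording each one's staining, and keep CD25-negative, CD25+CD127-low and double-positive groups apart. I would compare their FOXP3, CCR8, LAYN and CTLA4 expression, then calculate the three pairwise Morisita–Horn similarities for each patient.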